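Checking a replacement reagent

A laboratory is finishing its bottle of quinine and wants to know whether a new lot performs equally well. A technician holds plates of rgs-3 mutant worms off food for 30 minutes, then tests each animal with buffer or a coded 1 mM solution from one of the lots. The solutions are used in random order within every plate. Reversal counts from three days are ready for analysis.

A hasty verdict would reject these counts because an RGS mutant was tested after only one wait, and would waste a sound experiment. That objection applies when genotypes are compared. Single rgs-2 and rgs-3 mutants turn from poor responders into hypersensitive ones after roughly 30 minutes without food, whereas the double needs about 45–60. Ranking them requires a time course of at least an hour, with wild type throughout.

Here, every animal has the same genotype. Both lots meet worms at the same stage of the same transition, and random order spreads any drift between them.

Proceed with the usual comparison. Check that buffer responses are low and that quinine responses are away from both floor and ceiling. Calculate the fraction reversing to the new lot minus the fraction reversing to the old, with a confidence interval that accounts for plate and day. Accept the lot if the whole interval lies within a tolerance chosen beforehand. Forty animals per lot give a precision of only about 20 percentage points, so tighter tolerances require more.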